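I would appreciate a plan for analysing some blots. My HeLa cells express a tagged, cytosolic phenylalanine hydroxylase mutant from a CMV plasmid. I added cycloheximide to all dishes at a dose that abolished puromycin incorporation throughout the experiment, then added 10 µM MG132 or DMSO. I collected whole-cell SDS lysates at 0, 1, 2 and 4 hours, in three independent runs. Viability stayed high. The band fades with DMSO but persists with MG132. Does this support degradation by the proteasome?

Yes, and you can analyse it as an ordinary chase.

MG132 blots become misleading when cells are still making the protein. A long, high-dose treatment can lower the transgene's mRNA, even under CMV, and the lost synthesis can shrink the band despite slower degradation. In your dishes, however, translation was blocked in both arms throughout. A change in mRNA cannot alter the band when that mRNA is not being translated, so you do not need transcript measurements to interpret this result.

1. Quantify the bands from exposures within the linear range, subtracting local background.
2. Normalise each lane to total protein staining or a loading protein that stays stable for four hours. Your whole-cell SDS lysates should also recover most material that a mild detergent would leave in the pellet.
3. Divide each value by the time-zero value from the same run to obtain the fraction remaining, F.
4. Fit ln F = −kt for each arm of each run, where t is time and k is the loss rate constant. If the points are reasonably linear, report the half-life as ln 2 / k. If the MG132 band never approaches half its starting value, report a half-life longer than four hours instead of extrapolating.
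5. Compare k between DMSO and MG132, pairing the arms within each run. Show all three pairs and the uncertainty in their difference. The runs, rather than the individual lanes, are your replicates.
6. Confirm that polyubiquitin is higher with MG132 than with DMSO, then repeat the chase with epoxomicin. MG132 also inhibits some other proteases, so the more selective drug strengthens the assignment.

A consistently smaller k with both inhibitors in viable cells supports proteasomal degradation of your mutant. State that the half-lives were measured under cycloheximide, which can itself affect turnover.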